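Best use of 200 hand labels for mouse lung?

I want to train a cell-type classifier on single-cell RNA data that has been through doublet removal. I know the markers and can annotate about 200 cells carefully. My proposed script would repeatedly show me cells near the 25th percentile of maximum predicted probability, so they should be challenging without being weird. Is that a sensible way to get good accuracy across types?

No, that cutoff consistently does worse than choosing cells at random, just as the 75th percentile of entropy does. Go to the lowest maximum probabilities.

For your first 20 labels, take turns among the expected types, picking the unused cell with the highest average marker expression. Fit a random forest, annotate its 10 least confident cells, and refit. That combination reliably beats random selection. You have already filtered doublets, so looking weird is no reason to reject a cell unless you independently confirm a doublet or debris. Keep going until you have 200.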